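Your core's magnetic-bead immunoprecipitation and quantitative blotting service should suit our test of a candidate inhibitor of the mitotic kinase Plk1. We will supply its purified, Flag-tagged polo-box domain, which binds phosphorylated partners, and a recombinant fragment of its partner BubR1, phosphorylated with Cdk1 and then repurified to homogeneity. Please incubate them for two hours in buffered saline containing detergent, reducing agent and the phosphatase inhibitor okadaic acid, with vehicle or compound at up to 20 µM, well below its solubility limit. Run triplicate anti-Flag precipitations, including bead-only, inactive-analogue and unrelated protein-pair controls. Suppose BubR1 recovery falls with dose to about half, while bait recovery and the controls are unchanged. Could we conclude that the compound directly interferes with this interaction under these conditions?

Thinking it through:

Less BubR1 in the precipitate could mean blocked binding, or it could mean loss of the phosphate that the polo-box domain recognizes. In a lysate, a compound could cause that loss by acting on a kinase or phosphatase. Here, BubR1 is phosphorylated beforehand and repurified to homogeneity, the bait lacks the kinase domain, and okadaic acid provides further protection. There is no credible enzymatic route for treated tubes to end up less phosphorylated than vehicle tubes, and no third protein to mediate the effect.

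Could the compound be disturbing the capture instead? If it displaced Flag from the antibody or precipitated the bait, bait recovery would fall, and it does not. A change in BubR1 sticking to the beads would show in the bead-only control, which is also steady.

Nonspecific protein damage deserves a thought at micromolar concentrations. Colloidal aggregates can sequester proteins, but detergent suppresses them, and the compound is well below its solubility limit. The reducing agent guards against cysteine oxidation. More tellingly, a general denaturing effect should disturb the unrelated pair, and an effect of the scaffold's bulk properties should appear with the inactive analogue. Neither happens in the result described.

I also wonder whether a fall to only half weakens the inference. It need not, because an inhibitor competing with a phosphorylated partner gives partial displacement whenever its concentration is near the effective midpoint for those protein concentrations. A graded twofold change across triplicates is within the reach of quantitative blotting. Washing perturbs equilibrium, so the curve is not an affinity measurement, but the proposed claim concerns neither affinity nor a particular binding site.

Yes, with two purified partners, a dose-dependent loss and unchanged controls, I would conclude with good confidence that the compound directly interferes with this interaction under these conditions. The experiment can proceed as planned.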